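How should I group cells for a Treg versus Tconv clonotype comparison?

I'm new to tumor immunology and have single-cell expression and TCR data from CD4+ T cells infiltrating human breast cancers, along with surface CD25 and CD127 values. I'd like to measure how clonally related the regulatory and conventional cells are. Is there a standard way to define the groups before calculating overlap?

Most people would call CD25+CD127-low cells Tregs and everything else Tconv. That blood convention can overstate your overlap, because breast tumor CD25+CD127+ cells may be Treg-like themselves and hold many of the shared clones.

Give them their own group, since deleting them would hide a possible intermediate. This rests on few tumors, so check whether FOXP3, CCR8, LAYN and CTLA4 place yours beside the Tregs or the CD25-negative cells. Then calculate overlap between each pair of groups, patient by patient. Merge groups only to show how much the answer depends on gating.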